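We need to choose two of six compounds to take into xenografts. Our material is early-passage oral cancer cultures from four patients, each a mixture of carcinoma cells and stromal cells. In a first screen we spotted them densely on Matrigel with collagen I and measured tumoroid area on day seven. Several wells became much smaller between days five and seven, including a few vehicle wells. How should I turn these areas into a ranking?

Most people would divide each area by the vehicle mean and pick the two smallest. Here that could select the wrong compounds. Fibroblasts contract collagen-containing gels, often destroying them after about five days, and your shrinking vehicle wells fit that pattern. Contraction can pass for a response, while a drug that relaxes fibroblasts could look ineffective. Normalising will not repair this. Inspect the old images for retracted gel edges, and repeat the screen without collagen, since no dose is known to be safe.

1. Grow cancer-associated fibroblasts, ideally myofibroblastic and near passage four, to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum. Centrifuge their medium, filter at 0.22 µm, pool it and freeze at −80°C.
2. Combine it 1:1 with complete Endothelial Cell Growth Medium 2. This mixture provides the stimulus to invade.
3. Coat a 96-well imaging plate with 30 µL per well of pure 4 mg/mL Matrigel and allow two hours to set.
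4. Spot 5,000 cells in 5 µL onto each surface and feed with the mixture. Renewal every two to three days is sensible, though untested.
5. Before screening, take untreated wells from all four patients to day seven. Look for retraction and for fibroblasts spreading on the plate bottom.
6. Stain for E-cadherin and vimentin to verify that both populations survive. Do not count double-positive cells as fibroblasts, as they may be tumour cells in partial epithelial–mesenchymal transition.
7. Run replicated dose series with vehicle controls for seven days. Record area and perimeter²/(4π × area), which rises from one as outlines become irregular.
8. Express area relative to each patient's vehicle wells, then rank compounds at relevant concentrations by the size and consistency of their effects. Use shape to judge invasion and confirm the leaders with a viability stain.

The recipe has been tried on few patients' cultures, so do not skip step five before committing animals.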